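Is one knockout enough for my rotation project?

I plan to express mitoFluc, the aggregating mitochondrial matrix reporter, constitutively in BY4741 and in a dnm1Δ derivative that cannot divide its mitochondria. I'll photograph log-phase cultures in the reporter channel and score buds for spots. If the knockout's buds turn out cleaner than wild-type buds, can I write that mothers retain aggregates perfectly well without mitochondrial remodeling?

No. Cleaner buds are what dnm1Δ gives in BY4741 with mitoFluc, whether expression is constitutive or induced, but its aggregates sit mainly in net-like mitochondria. Delete the fusion gene FZO1 as well and the mitochondria stay tubular, with more buds inheriting aggregates than in wild type. Fission and fusion stop in both mutants, so your sentence would be wrong for one of them.

Add a mitochondrial marker and look at shape and aggregate position before interpreting anything. Once you see nets, build dnm1Δ fzo1Δ. Deleting DNM1 first and integrating the reporter last is a workable order.

You can keep your constitutive reporter. It usually leaves just one or two aggregates in wild type, but still reveals the inheritance defect. Score the fraction of all buds with any aggregate, then compare cells with equal aggregate counts, since inheritance rises with number.

This comparison cannot tell you whether the nets hide a fission defect or the FZO1 deletion does harm of its own. Show all three strains, and write that losing fission and fusion together impairs retention.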